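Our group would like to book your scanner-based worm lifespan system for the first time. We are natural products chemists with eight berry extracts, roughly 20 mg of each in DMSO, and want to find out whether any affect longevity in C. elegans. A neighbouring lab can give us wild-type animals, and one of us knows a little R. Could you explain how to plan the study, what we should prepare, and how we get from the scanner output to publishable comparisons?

I'd run a small pilot, screen all eight extracts, then confirm the best in three independent experiments. Before booking, confirm scanner capacity and the required plates and agar recipe. Allow four to five weeks per run.

Ask your neighbours for N2 worms, OP50 bacteria and a lesson in synchronising them. Freeze extracts in dark aliquots and pilot 10, 30 and 100 µg/mL for toxicity and precipitation, checking that pigments don't obscure worms. Match DMSO throughout, ideally at 0.2% or less. Budget carefully, since a 10 mL plate at the top dose consumes 1 mg.

Screen one tolerated dose at 20°C, using four plates of about 30 late L4 worms per extract, plus DMSO controls and long-lived daf-2 mutants. Add about 50 µM FUdR to prevent progeny, and spread treatments across scanners because temperatures differ. Retest hits on killed bacteria, since antibacterial activity can extend life, and manually without FUdR.

Check automated death calls against the images, then export one row per worm with time, death or censoring, treatment, plate, scanner and run. In R, use survival for Kaplan-Meier curves and coxme for comparisons with DMSO, including plate as a random effect and adjusting for scanner and run. Report each replicate's deaths, censoring and median lifespan, plus hazard ratios, confidence intervals and Holm-adjusted p-values.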